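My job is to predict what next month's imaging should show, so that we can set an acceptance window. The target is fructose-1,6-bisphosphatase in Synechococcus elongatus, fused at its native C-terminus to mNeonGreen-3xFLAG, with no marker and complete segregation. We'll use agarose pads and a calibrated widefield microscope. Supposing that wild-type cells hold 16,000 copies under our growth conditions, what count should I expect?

The number I'm starting from belongs to the natural protein, and the number I'm predicting belongs to a derivative. I can equate them only if the addition has no effect on accumulation. Clean editing doesn't promise that, since it says little about what becomes of a protein once it is made.

If I centre the window on 16,000 and the fusion is scarcer, we'll reject good images. Worse, we might adjust the calibration until it gave the expected answer, and inflate every later count.

What I know of this tag in S. elongatus points downward, by roughly half, even for central metabolic enzymes. Degradation may be responsible, but that hasn't been shown. So I'll write down 8,000, with about 6,500 to 10,500 as a guide. The evidence is too slight to make those rejection limits, and an unchanged level is still possible.

For a firm window, I'll request mass spectrometry on about four tagged and four wild-type cultures grown together, using shared peptides and bulk-proteome normalization. Then I'll centre it on 16,000 times the measured tagged-to-wild-type ratio.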